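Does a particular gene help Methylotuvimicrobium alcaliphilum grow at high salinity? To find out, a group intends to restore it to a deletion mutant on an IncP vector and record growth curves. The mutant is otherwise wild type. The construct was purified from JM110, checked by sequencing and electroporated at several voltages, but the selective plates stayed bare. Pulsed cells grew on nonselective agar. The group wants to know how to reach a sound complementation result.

Remake the construct and its empty vector in Dam⁺ Dcm⁺ E. coli, such as TOP10 or DH10B, before changing any pulse setting. The reason follows from how a count arises:

Expected colonies ≈ m × f × D × S × R

Here m is micrograms of DNA, f is the fraction plated, D is the number of viable cells receiving DNA per microgram, S is the chance that the DNA stays intact, and R is the chance that it then establishes.

1. **Protect S.** A factor near zero cancels gains elsewhere. Removing methylation helps in many bacteria, but here it can eliminate transformants, perhaps by exposing sites to a nuclease. The bare plates therefore say nothing yet about the gene. Replace DNA from JM110, INV110, unknown hosts or BL21, which has Dam but no Dcm.
2. **Locate any remaining failure.** Pulse a known replicating vector from the same host and a no-DNA sample alongside the construct. If the known vector alone succeeds, examine the construct and its preparation.
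3. **Improve D.** Keep the DNA source constant while comparing wash buffers, voltages and antibiotic-free recovery periods. Test overnight recovery against shorter and longer times.
4. **Solve for efficiency.** Rearranging gives D × S × R = colonies / (m × f). Estimate this over about three trials in the mutant itself, and confirm transformants by PCR.
5. **Examine R if yields remain low.** The native plasmid may compete with IncP vectors, so conjugation may also struggle. Curing can improve conjugation by roughly two orders of magnitude, but a gain for electroporation is an inference.
6. **Measure growth.** Compare the complemented mutant with empty-vector versions of the mutant and parent, all sharing the same native plasmid status.

The methylation rule has little evidence behind it and should not be assumed for other methanotrophs. To verify it, pulse equal masses of one plasmid from hosts with both marks, Dam only and neither.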